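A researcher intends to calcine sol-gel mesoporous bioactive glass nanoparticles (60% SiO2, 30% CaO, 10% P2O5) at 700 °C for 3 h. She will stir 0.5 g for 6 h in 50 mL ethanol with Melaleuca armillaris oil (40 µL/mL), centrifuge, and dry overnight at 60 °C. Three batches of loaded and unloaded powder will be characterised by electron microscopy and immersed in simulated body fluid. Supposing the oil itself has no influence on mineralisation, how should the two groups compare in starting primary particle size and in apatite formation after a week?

Primary particle size is set during sol-gel synthesis and calcination. After 3 h at 700 °C, the particles are rigid inorganic solids. For loading to change their size or shape, it would have to dissolve, fracture or fuse them. The glass is practically insoluble in ethanol over 6 h, stirring and centrifugation are far too gentle to break nanoparticles, and 60 °C is hundreds of degrees below sintering temperatures. Pelleting and drying may change how the particles clump, but clumping does not alter the primary diameter measured by electron microscopy. The oil occupies pores and forms at most a thin surface film.

Apatite formation depends on glass composition and access of fluid to the surface. In simulated body fluid, calcium is released, silanol groups form, and calcium phosphate deposits and crystallises. A mesoporous glass with 30% CaO and 10% P2O5 typically does this within days. Loading leaves that composition intact, and the oil is assumed to have no influence, so both powders should follow the same course.

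The loaded and unloaded groups should therefore have the same starting primary particle size and shape, within batch variation. After a week, both should carry comparable apatite deposits, typically seen as clusters of fine needles or plates on the particles.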